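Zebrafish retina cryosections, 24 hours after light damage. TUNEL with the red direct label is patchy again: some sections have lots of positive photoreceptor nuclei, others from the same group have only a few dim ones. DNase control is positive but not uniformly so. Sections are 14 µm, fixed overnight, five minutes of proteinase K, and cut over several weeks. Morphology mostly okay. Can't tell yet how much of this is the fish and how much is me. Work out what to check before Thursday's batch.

The uneven DNase control points to my processing, most likely too little permeabilization for 14 µm sections fixed overnight. I can't judge the fish until that control is uniform.

1. I'll test access first, using adjacent, freshly cut sections with 10 µg/ml proteinase K for 5, 10, 15 and 20 minutes at room temperature, each with a DNase partner. The shortest time giving even labelling with intact layers wins. Signal confined to the surface in a z-stack would support poor penetration.
2. Slide age is next. I'll plot existing counts against cutting date and include an old slide from the same block. If it's worse, I'll cut fresh and store spares desiccated at −80°C.
3. Patches that follow edges or bubbles suggest poor coverage or drying. I'll use 50 µl of fresh mix under Parafilm in a level, humid box for an hour at 37°C.
4. Light damage varies by region, so I'll compare matched dorsal and ventral areas near the optic nerve. If neighbouring sections agree but fish differ, that's probably biology.

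If digestion wrecks morphology, I'll try ice-cold 0.1% Triton in 0.1% sodium citrate, or cut at 10 µm. Thursday's batch gets mixed groups on each slide, plus undamaged, no-TdT and DNase controls. If DNase is still patchy in the trial, the valuable sections wait.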